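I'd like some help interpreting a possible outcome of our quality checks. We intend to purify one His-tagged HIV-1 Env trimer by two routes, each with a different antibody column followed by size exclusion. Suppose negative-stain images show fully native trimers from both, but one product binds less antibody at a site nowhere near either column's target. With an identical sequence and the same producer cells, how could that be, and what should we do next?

The purification antibody can shift binding at distant sites on Env, and native-looking images do not rule that out. Microscopy confirms overall shape only.

One sequence yields a mixture of differently glycosylated molecules. A column that recovers part of that mixture selects entire trimers, so any property correlated with capture can change. In the CZA97.012 SOSIP.664 trimer, different columns recover populations whose glycans differ even at remote sites. Whether those glycans cause the binding shifts is unresolved, since a column might instead select or induce a long-lived conformation.

Above all, use one column for any samples you intend to compare. To decide which, work through these steps.

1. Split a small harvest between the columns. Elute both with 3 M MgCl2 and run identical size exclusion.
2. Titrate every antibody you need, plus both column antibodies, in a replicated tag-capture ELISA at equal loading. Don't borrow an expected direction from another strain or column.
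3. Confirm differences using a second harvest and surface plasmon resonance. Capture about 250 response units of trimer by its His tag and inject IgG against each epitope cluster at 500 nM, allowing 300 s for association and 600 s for dissociation. This shows differences in binding level and dissociation, though it consumes extra material and leaves the bias in place.
4. If you want to compare glycans, submit about 50 μg of each trimer for site-specific LC-MS, because single sites can run against the global profile. A glycosidase-based method can assign glycan class at some sites that intact-glycopeptide analysis misses. A glycan difference alone would not prove the cause.

If binding matches after all, choose on yield and cost. If it differs and you need broad coverage, first try a less selective column such as 2G12 with size exclusion, or mix preparations. Bear in mind that 2G12 enriches its own epitope and neither option has a proven immunization benefit. If only certain epitopes matter, standardize on the column that preserves them best.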